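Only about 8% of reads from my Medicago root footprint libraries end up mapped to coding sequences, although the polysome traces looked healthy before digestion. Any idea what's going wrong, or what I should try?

The likeliest cause is rRNA fragments, which often dominate plant footprint libraries despite healthy polysomes. Align a million trimmed reads to rRNA and tRNA, then the genome, and see where they go.

- If rRNA dominates, design biotinylated depletion oligos against the top 10 to 20 fragments, since standard kits often miss them. Cut tightly at 26 to 32 nt, and compare half and double your nuclease dose, as overdigestion shreds ribosomes.
- If inserts are absent or tiny, you have adapter dimers. Reduce the adapter and gel-purify the library again.
- If reads don't align, check adapter and UMI trimming, genome and annotation versions, and rhizobial or fungal RNA if the roots were inoculated.

If the coding reads show good periodicity, these libraries are usable, and sequencing deeper may be cheaper than remaking them.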